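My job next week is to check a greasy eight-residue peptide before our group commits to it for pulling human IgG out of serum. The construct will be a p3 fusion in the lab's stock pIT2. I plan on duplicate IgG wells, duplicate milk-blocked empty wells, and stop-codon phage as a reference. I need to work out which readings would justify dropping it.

High milk readings alone would not justify it. Stock pIT2 carries a 27-residue His/myc linker that can make a selective peptide look sticky. Substituting three alanines lowers that background without abolishing IgG binding, although this is established for just one peptide, and whether length or tags matter remains open. If my clone sticks and the reference phage do not, I will cut the linker down to exactly three alanines by inverse PCR, detect with anti-phage antibody, and rerun the same wells. If IgG then stands clear of milk, we keep the peptide.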